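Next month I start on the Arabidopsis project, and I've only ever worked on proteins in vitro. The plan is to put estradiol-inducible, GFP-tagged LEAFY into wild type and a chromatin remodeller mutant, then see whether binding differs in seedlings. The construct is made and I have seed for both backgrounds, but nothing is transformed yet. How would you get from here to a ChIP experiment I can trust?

I'd transform one background and cross the insertion into the other, because independent insertions express differently and can mimic a binding change. Allow nine to twelve months.

- Floral dip wild type with Agrobacterium in 5% sucrose and 0.02–0.05% Silwet L-77. Select about 20 T1 plants and keep two or three lines with 3:1 T2 segregation, even nuclear GFP and little leakiness.
- Cross these to the mutant and recover mutant and wild-type siblings homozygous for the transgene. Strong remodeller mutants are often sterile, so you may need to maintain heterozygotes. Dipping those directly saves the cross.
- Induce roughly ten-day-old seedlings with 10 µM estradiol, choosing the earliest robust timepoint from a 2–24 hour pilot. Blot for comparable nuclear LEAFY in both genotypes, since the mutation can alter expression. If levels differ, titrate estradiol separately in each until they match, and recheck in the batches you use for ChIP. Extra protein can hide weaker binding, and spike-ins won't correct for that.
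- Vacuum-fix 1–2 g in 1% formaldehyde for 10–15 minutes, quench with glycine, isolate nuclei, shear to 200–500 bp and use ChIP-grade anti-GFP.
- Check by qPCR that the AP1 promoter is enriched over a negative region and mock-induced controls. Then sequence three biological replicates with inputs, adding spike-in chromatin to detect global changes.

While the plants grow, practise ChIP on an established GFP-tagged transcription factor line, because nuclei preparation and shearing take a few attempts.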